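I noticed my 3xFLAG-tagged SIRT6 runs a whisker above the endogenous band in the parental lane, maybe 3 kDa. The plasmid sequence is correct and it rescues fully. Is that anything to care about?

No, that's the shift you should see. A 3xFLAG tag adds about 3 kDa, slightly more with a linker, which is easily visible on a protein of roughly 39 kDa like SIRT6. With the correct sequence and full rescue, you can carry on.

The shift is handy, too, because it lets you distinguish tagged from endogenous protein and compare their levels on one anti-SIRT6 blot. Just label both bands in the figure.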